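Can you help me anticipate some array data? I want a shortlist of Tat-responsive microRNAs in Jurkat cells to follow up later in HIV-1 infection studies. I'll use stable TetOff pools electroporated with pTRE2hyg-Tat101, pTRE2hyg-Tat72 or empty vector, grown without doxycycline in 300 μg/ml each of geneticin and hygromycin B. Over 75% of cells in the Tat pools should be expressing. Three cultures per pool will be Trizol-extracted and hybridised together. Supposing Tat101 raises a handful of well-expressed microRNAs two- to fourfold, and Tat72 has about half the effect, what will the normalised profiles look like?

The obvious expectation is three very similar profiles, with a handful of microRNAs stepping up from empty vector to Tat72 to Tat101. Most probes should lie along the diagonal when you plot one pool against another. The responders should sit about 1–2 log2 units above control with Tat101, and roughly 0.5–1 with Tat72. So few changes won't distort normalisation, and all the pools share the same antibiotics, extraction and hybridisation batch.

What might undo this is the Tat dose, since a TetOff promoter could make more Tat than an infected cell does. That would matter if you were claiming from these arrays that infection produces the same changes at the same size. You are only selecting candidates that respond to Tat, and your infection studies will test their relevance directly. High expression could at worst put a candidate on the list that later drops out, and it doesn't alter the pattern you have supposed. Nor will the non-expressing minority hide that pattern: with 75% of cells expressing, a twofold rise per cell still reads as about 1.75-fold.

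The straightforward expectation holds. You should see a largely unchanged background with a small group clearly raised by Tat101 and the same group intermediate with Tat72, where the weakest may miss significance with three cultures. Those consistently raised by Tat101, especially with a matching Tat72 trend, make a sound shortlist.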